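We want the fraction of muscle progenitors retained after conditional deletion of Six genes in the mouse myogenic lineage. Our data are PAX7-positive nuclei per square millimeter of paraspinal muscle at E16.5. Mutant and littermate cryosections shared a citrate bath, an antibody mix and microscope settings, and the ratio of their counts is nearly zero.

Each nucleus gives signal kP, where P is its PAX7 content and k is staining efficiency. Detection above threshold T requires P > T/k. If deletion lowers P, existing mutant cells can all fail this test while identically treated controls pass.

We therefore need to raise k without raising background. Try acetone for 10 minutes at −20°C, followed by 10 minutes of air-drying before blocking. The gain is unquantified, so compare citrate, acetone and both on mutant muscle against no-primary controls. Recount both genotypes using whichever best reveals specific mutant nuclei.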